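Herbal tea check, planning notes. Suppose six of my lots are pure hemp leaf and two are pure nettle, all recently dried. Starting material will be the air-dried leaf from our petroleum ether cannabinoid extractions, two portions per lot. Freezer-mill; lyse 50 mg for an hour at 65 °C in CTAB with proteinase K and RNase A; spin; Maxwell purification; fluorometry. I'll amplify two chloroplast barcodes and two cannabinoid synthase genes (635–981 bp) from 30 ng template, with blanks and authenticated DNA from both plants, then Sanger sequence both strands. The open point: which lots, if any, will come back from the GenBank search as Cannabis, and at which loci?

Petroleum ether dissolves cannabinoids, waxes and other lipids. DNA is highly charged and insoluble in it, so it stays in the leaf. To spoil identification, the extraction would have to break nearly every copy to below about 1 kb, and a dry, unreactive hydrocarbon offers no route to that. If anything, removing resin helps the purification. Recently dried leaf should yield ample DNA from 50 mg, and 30 ng holds tens of thousands of nuclear genome copies and many more chloroplast copies.

All six hemp lots should therefore return Cannabis at both chloroplast barcodes and both synthase loci, in both portions. In hemp, the THCA synthase product may be an inactive or closely related copy, which still identifies Cannabis but says nothing about potency. The two nettle lots should return Urtica at both barcodes and give no synthase product, with their successful barcodes showing that the DNA was amplifiable. Each authenticated DNA should match its own lots, and the blanks should stay empty.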